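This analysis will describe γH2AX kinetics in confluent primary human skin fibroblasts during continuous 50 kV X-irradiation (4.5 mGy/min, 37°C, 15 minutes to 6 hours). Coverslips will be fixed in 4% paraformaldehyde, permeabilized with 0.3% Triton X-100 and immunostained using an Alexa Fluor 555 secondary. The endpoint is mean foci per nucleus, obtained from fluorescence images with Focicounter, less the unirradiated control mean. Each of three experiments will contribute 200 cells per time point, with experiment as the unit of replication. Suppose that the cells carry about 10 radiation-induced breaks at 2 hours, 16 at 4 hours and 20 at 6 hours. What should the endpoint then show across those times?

Each double-strand break leads to phosphorylation of H2AX in the surrounding chromatin, producing within minutes a focus that grows to roughly 0.5–1 µm across and fades after repair. X-rays scatter breaks largely at random through the nucleus, and confluent fibroblasts contribute little replication-associated signal, so the control-subtracted count approximates the number of breaks present. During continuous exposure, that number reflects the balance between formation and repair.

Could neighbouring foci merge often enough to flatten the curve artificially? That would require the spacing between foci to approach their diameter. A flattened fibroblast nucleus covers roughly 200 µm², so even 20 foci have about 10 µm² each. If two foci are counted as one when their centres lie within about 0.7 µm, random overlap would remove roughly 0.3 of a focus from a count of 10, one from 16, and one or two from 20. Losses of this size leave the shape of the curve intact. Although the cumulative dose reaches 1.62 Gy, most breaks formed over the six hours will already have been repaired, and the nucleus never becomes crowded.

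The endpoint should therefore show close to 10, 16 and 20 excess foci per nucleus at 2, 4 and 6 hours, perhaps slightly fewer. We will plot the mean and standard deviation of the three experiment means at each time. Each two-hour interval delivers the same 0.54 Gy, yet the successive gains will be about ten, six and four foci. We will read this slowing rise as repair removing more breaks per hour as their number grows, with damage approaching a steady state that it has not yet reached at 6 hours.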